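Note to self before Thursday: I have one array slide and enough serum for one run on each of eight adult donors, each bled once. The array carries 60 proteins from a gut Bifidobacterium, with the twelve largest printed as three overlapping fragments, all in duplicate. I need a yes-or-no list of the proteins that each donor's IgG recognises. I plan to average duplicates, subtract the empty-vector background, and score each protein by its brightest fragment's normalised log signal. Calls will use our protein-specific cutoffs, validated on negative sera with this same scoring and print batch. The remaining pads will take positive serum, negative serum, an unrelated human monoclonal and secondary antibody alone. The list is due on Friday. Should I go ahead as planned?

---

A yes-or-no list depends on a signal above the cutoff meaning the same thing for every protein, namely more IgG binding than negative serum gives. The likeliest way for that to fail is through the brightest-fragment rule. The twelve largest proteins each get three chances at a high reading, and the maximum of three noisy values tends to exceed a single value. Under a common threshold, they would collect extra false positives.

Here, though, each protein has its own cutoff, validated on negative sera with the same scoring. Those sera also had three chances, so the inflation is already built into the threshold. It could still distort a ranking of proteins by brightness, but no ranking is wanted. Averaging the fragments would dilute a real response confined to one of them and would invalidate the cutoffs.

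A second possibility is that these donors have more background binding than the validation sera, perhaps through antibodies to the expression host. Subtracting the empty-vector signal addresses that for each serum. Sticky spots or direct binding by the detection reagent should show on the unrelated monoclonal and secondary-only pads. Differences in printing are an unconvincing explanation because the batch is the same, and the positive and negative sera will show whether Thursday's run behaves as expected.

There is also the chance that IgG raised against another gut organism binds a conserved Bifidobacterium protein. That is plausible, but such IgG still recognises the protein, which is all the list claims. Likewise, a single bleed cannot date an exposure or show a rising response, and neither is being asked. Some folded epitopes may be missing from the printed material, so a negative has its ordinary meaning of no binding detected on this array.

None of these alternatives gives a good reason to alter a validated procedure, and confidence is high that it will answer the stated question. The run should go ahead on Thursday as planned, with the existing scoring and cutoffs used for Friday's list.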